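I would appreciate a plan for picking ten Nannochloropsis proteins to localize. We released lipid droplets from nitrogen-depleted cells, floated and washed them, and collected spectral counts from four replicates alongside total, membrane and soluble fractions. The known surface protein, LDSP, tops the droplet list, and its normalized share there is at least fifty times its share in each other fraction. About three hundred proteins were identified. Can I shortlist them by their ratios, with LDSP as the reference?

Yes, you can. That approach runs into trouble with crude material from harshly broken cells, where even an abundant coat protein may be unenriched and candidates must be allowed in on abundance alone. Your LDSP is at least fiftyfold enriched against every control. Your fractionation clearly separates the coat from the rest of the cell, so an ordinary enrichment screen is appropriate.

1. Look at a stained aliquot to make sure the droplets are whole.
2. Limit the table to proteins with at least two peptides that turned up in all four droplet samples.
3. Correct each count for size by dividing by protein length. Express the result as a fraction of all corrected counts in that sample, then average the four values.
4. Divide the droplet average by each control average in turn. Where a control is zero, record the protein as undetected there instead of assigning an infinite ratio.
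5. Place the cutoff comfortably below LDSP, because some residents also occupy other compartments. Tenfold against each control is a reasonable first setting. Check that familiar plastid and ribosomal proteins fall beneath it, and tighten it if they pass.
6. Choose your ten from the proteins that clear the cutoff consistently. Treat absence from a control as a pass only when droplet counts are substantial, since a couple of spectra can go missing by chance. Where ratios are similar, take the protein with more counts.
7. Express the fusions in Nannochloropsis if possible, since a foreign host might lack their binding partners. Compare each signal with a neutral lipid stain, using tagged LDSP as the positive control.

You need not reserve constructs for abundant proteins with ratios around one, which in this preparation are most likely carryover. The exact cutoff remains a judgment, so revisit it once you have the first images.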